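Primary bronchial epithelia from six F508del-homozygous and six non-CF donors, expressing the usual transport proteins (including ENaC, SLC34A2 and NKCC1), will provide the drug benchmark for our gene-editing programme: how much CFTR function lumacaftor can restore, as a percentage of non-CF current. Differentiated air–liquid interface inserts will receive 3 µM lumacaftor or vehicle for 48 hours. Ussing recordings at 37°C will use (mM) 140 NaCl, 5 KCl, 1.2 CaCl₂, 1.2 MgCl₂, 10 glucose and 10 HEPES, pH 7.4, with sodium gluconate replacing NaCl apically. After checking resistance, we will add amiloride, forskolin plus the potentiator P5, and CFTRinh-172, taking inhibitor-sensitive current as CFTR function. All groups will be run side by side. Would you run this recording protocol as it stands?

The benchmark is a ratio, so I need the recording conditions to support rescued F508del and normal CFTR equally well. Six donors per group, vehicle controls and parallel runs address donor variation and drift. Amiloride removes ENaC current, and the resistance check and CFTRinh-172 subtraction deal with leak and steady junction offsets. Both groups receive P5, so I am measuring potentiated rescue, with vehicle isolating lumacaftor's contribution.

There is no bicarbonate, but that just makes this a chloride assay, and NKCC1 has the sodium, potassium and chloride it needs basolaterally. Gluconate binds some apical calcium, but basolateral calcium remains to support the junctions, and the stimulus works through cAMP.

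SLC34A2 makes me look at the recipe again. It is an apical sodium-phosphate cotransporter, and these solutions contain no phosphate. Sodium gluconate preserves its sodium gradient, but cells coming out of phosphate-containing medium will lose that uptake throughout the recording. Its own current should largely subtract out of the inhibitor response. The more serious route is indirect, because phosphate supply supports ATP production, and CFTR needs both phosphorylation and ATP to open. Glucose provides fuel but cannot replace phosphate.

Might internal stores cover a short recording? They might, but nothing here establishes that under sustained forskolin stimulation. Would any shortfall cancel in the ratio? Only if both channels responded proportionally. Lumacaftor-rescued F508del still has impaired gating and is unstable at 37°C, and I can't assume P5 normalizes it. Its small current should closely track channel activity, whereas the large non-CF current may be limited partly by basolateral chloride entry. The same loss of channel activity could therefore cost the rescued cultures proportionally more. I would expect any such bias to understate lumacaftor's effect, setting too low a bar for gene editing, and running the groups side by side would not reveal it.

The size of that effect is unmeasured, but the omission is unphysiological and cheap to fix, so I would not run the protocol unchanged. I would add about 1.2 mM phosphate to both baths for all groups, keeping pH at 7.4, and record a few donor-matched corrected CF and non-CF inserts in the original buffer to see whether the percentage depends on it. The benchmark would come from the phosphate-containing recordings.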